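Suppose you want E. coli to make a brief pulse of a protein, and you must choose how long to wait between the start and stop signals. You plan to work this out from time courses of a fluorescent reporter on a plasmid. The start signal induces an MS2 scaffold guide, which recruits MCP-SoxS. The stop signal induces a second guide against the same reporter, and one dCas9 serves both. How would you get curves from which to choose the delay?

The usual approach is to take a plain sgRNA for the stop signal, record the curves and adjust the delay. Its flaw is that the pulse barely gets started. With these two kinds of guide on one gene, activation is very weak even while the plain guide is uninduced. You would be choosing your timing from a circuit that hardly turns on.

There is a second problem. Inducing a plain sgRNA strongly lowers activation even if it has no target, so a falling curve does not prove that your stop guide acted at its site. Perhaps the plain guide wins a competition for dCas9, and perhaps leaky expression explains the weak start, but neither explanation is established.

So first, put the same MS2 scaffold on both guides. This is the change that matters, because it restores good activation and removes the targetless interference.

Second, let position assign the jobs. Put the start guide upstream, where 81 bases before the transcription start is a workable choice, and express MCP-SoxS strongly. Put the stop guide downstream of the promoter. You may object that it now recruits an activator. It does, and from that position it represses anyway.

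Third, build a twin circuit without the stop guide's binding site. Results differ between labs, so you need to see how yours behaves. Run both circuits with no signal, start only, stop only and both signals.

Fourth, ask two questions. Does the stop signal reduce activation in the twin? With start alone, is the real circuit much dimmer than the twin? You want both answers to be no.

Fifth, confirm that the stop guide shuts expression down far enough, because you cannot assume it equals a plain sgRNA in strength.

Once the matched circuit passes, record time courses over your candidate delays, and choose the delay from those curves.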